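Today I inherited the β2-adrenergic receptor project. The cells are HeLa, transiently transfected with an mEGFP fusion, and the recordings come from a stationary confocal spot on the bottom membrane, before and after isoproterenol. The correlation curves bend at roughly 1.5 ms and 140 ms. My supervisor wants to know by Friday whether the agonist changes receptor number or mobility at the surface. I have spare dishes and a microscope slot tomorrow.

I should fit slow 2D plus fast 3D diffusion, multiply by microsecond photophysics, and spend tomorrow varying the pinhole. My reflex is to call 1.5 ms blinking, since surface receptors cannot cross the spot that quickly. Yet the spot extends into the cell, where receptors on internal membranes can. If agonist moves receptors inward, a blinking fit could keep counting them as surface molecules.

My two diffusion terms will be (1 − f)/(1 + τ/τslow) and f/[(1 + τ/τfast)√(1 + τ/(s²τfast))], taking the focal shape s from calibration. I will multiply their sum by [1 − T + T·exp(−τ/τT)]/N and add a baseline, seeding τT at 7 µs and bounding it well under τfast.

What matters most is whether τfast grows when I double the pinhole diameter. If it does not, I go back to photophysics. I will also step the focus into the cytoplasm, which should raise the fast share f while leaving both diffusion coefficients alone.

If those checks hold, I will compare τslow and (1 − f)N across treatments, noting that this surface count assumes equally bright species.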